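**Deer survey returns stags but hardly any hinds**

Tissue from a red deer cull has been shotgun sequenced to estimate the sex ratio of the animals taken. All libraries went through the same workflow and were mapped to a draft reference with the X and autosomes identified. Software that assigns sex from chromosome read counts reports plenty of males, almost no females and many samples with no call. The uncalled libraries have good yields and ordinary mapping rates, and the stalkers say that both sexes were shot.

**Likely cause**

The uncalled animals are probably hinds being judged by human thresholds. These require the confidence interval for X-to-autosome coverage, Rx, to lie above 0.80 for XX or below 0.60 for XY. With an imperfect reference, both sexes can fall well below the expected 1.0 and 0.5. Males still pass, while females slip into the unassigned range. Greater depth will not correct this.

**Remedy**

1. Obtain mapped reads per base for every chromosome. Divide the X value by each autosomal value, and average the ratios to obtain Rx.
2. Calculate SE as the standard deviation of the ratios divided by the square root of the number of autosomes used.
3. Draw a histogram of Rx that includes the uncalled samples, and look for two separate peaks.
4. Find their centres by k-means with k = 2. Treat the higher cluster as XX even when it is far below 1.0.
5. **Replace the defaults with two cutoffs inside the gap you observe.** Set the female cutoff below the upper cluster and the male cutoff above the lower one, keeping a no-call zone between them.
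6. Report XX where Rx − 1.96 × SE exceeds the female cutoff, and XY where Rx + 1.96 × SE is less than the male cutoff. Leave the rest uncalled, then recalculate the sex ratio.

For a sense of scale, sheep mapped to Oar_v4.0 tend to lie near 0.74 and 0.42, making 0.65 and 0.50 useful starting cutoffs there. Those values are provisional even for sheep, and deer need their own.

**Confirming the fix**

The upper centre should be approximately twice the lower, and calls should match any carcass records. A sample outside both clusters warrants a check for mixed tissue or a chromosomal abnormality. If the histogram has one peak, process known hinds and stags before going further, because k-means returns two groups regardless. Repeat the calibration whenever the assembly or filtering changes.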